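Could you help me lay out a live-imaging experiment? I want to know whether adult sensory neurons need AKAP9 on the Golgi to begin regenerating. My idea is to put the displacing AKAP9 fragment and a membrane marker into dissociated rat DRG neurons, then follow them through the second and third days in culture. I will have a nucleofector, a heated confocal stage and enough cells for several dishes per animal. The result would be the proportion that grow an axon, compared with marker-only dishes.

I would build this around CRISPR knockout. Adult rat DRG neurons expressing your fragment lose viability over time, which defeats long recordings and lets death masquerade as failure to regenerate. The fragment remains useful for showing displacement at 24 hours, or for γ-tubulin staining and brief microtubule movies once you have confirmed the cells are healthy.

On dissection day, divide the fresh suspension between an AKAP9 guide and a non-targeting guide, each in a BFP-marked Cas9 construct. Nucleofect 0.5–1 µg of construct with 0.5–1 µg of membrane GFP, keeping totals equal and within 2 µg. The non-targeting group reveals any drag on growth from the plasmid itself.

Plate spare coverslips for AKAP9 and GM130 staining at 48 hours. Fix some at 24–30 hours as well if early failures matter to you, because axons normally emerge then and the protein may not yet be gone.

Keep each movie to 10–24 hours. One set of dishes could cover 24–40 hours after injury and another 48–64, with a frame every 10–20 minutes and exposures of 20–50 ms. Have someone blind to the guides score outgrowth in living neurons that began without an axon. Deaths go in their own column.

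Alongside the movies, revisit the same marked cells from 24 hours until a day beyond your last frame. This matters because knockout, though usable out to 64 hours, has no demonstrated survival advantage. It remains open whether the damage comes from the fragment itself or from the Golgi losing AKAP9, and the latter could catch up with knockouts later. Even good survival would not settle that, as knockout may deplete more slowly and less fully.

If knockouts die more than controls, their lack of axons may reflect sickness, so withhold the claim. If they are depleted and survive equally, and controls grow axons, repeat with an independent guide and report the defect that both guides produce.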